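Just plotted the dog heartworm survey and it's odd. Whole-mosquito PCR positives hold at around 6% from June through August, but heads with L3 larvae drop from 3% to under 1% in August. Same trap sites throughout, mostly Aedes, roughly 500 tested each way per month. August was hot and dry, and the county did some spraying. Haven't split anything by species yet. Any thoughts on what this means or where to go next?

Most likely, fewer August mosquitoes lived long enough to carry L3s. Whole-mosquito PCR detects any stage, including microfilariae from a recent meal and larvae that died, whereas reaching the head takes roughly two weeks in summer. Heat, drought and adulticiding can all remove older females while the survivors keep picking up parasites from dogs. Warmth ordinarily speeds development, so direct harm to the larvae is a weaker bet unless temperatures stayed well into the 30s Celsius.

The other strong candidate is a species shift. Dry weather tends to cut floodwater Aedes such as vexans while container breeders persist, and poor vectors can be PCR positive without producing L3s. I would split by species first, since that needs no new collecting, and then by trap and week. If the rate holds within each species, the mix explains it. If it falls within your main vector, look at survival.

Bear in mind that this is about 15 positives against four or fewer, which is suggestive but fragile. Plot exact confidence intervals, using a pooled estimator if the PCR was on pools. Also check that August heads were handled the same way, because L3s can escape from dying mosquitoes and are harder to recover from dried ones.

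Then get the county's spray dates, routes and products. A drop just after adulticiding, confined to treated sites, points to spraying, while a decline everywhere points to weather. If you are still trapping, score parity on about 100 fresh females each from sprayed and unsprayed sites. Should age and species both fail to explain it, dissect Malpighian tubules for stalled or melanised larvae.

For next season, test heads and bodies separately from the same individuals, and continue through September to see whether L3s rebound. Report infective mosquitoes per trap night as well, since that tracks the risk to dogs better than a percentage. None of this justifies easing off preventives.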